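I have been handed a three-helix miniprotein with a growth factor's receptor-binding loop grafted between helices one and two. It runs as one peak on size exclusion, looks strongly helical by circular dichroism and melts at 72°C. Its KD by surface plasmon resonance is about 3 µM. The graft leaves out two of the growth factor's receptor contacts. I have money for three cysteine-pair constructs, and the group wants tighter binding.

My first instinct is to put all three beside the loop, but nothing measured so far tells me how the helices sit. Roughly, apparent KD = intrinsic KD / f, with f the fraction shaped for binding. A fully folded bundle can still have a small f. Helices are stiff, so fastening their distant ends could reposition the loop, gain more than tenfold and beat any local link.

I will therefore spend one construct on scaffold positions at the far ends of helices one and two. The second goes near the graft junctions, and the third ties the loop to helix three. Each needs Cβ atoms about 3.5–4.5 Å apart and χ3 near ±90°, sparing contacts and loop-shaping residues.

My benchmark will be the growth factor with the two omitted contacts mutated. After excluding covalent dimers, I will scout the parent and all variants from 5 nM to 50 µM, then run twofold dilutions around each KD with long dissociations. Affinity and off-rate will decide. Support for distant sites is slim, so I cannot name the winner beforehand.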